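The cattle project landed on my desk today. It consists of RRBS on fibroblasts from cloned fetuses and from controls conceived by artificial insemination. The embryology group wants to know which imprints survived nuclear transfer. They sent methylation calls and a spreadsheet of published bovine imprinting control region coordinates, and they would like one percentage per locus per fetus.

Those coordinates are approximate, so a deeply sequenced patch could sit just outside them and vanish from my table. Before calling anything uncovered, I'll plot all CpGs within, between and up to 2 kb beyond the intervals. Where neighbouring sites stay about half methylated across controls and drop sharply in affected clones, I'll join intervals or move the edge to the last such site. Blanket padding would mix in nonimprinted DNA. Every fetus then gets scored under both old and new limits. Since choosing edges here could exaggerate loss, important changes need allele-specific confirmation.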